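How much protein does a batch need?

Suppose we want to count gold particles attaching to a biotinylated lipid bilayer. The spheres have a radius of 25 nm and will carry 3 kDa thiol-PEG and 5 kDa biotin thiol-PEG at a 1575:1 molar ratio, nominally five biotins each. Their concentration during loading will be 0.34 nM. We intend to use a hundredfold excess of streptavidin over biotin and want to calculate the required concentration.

Early in an attachment experiment, the count is N = kCAt, where C is particle concentration, A is observed area, t is time and k is a capture coefficient. Below the diffusion limit, k depends on how much usable streptavidin the particles carry. Choosing a protein dose by stoichiometry therefore assumes that an excess in solution produces active particles.

That assumption fails when sparse biotin tethers and their background are both 5 kDa: a hundredfold excess leaves k around ten times lower than with a shorter background. In this design, however, the background is 3 kDa and the tethers are 5 kDa. Such particles become active at nanomolar streptavidin, so the ordinary calculation applies.

Total biotin is 5 × 0.34 nM = 1.7 nM.

Required streptavidin is 100 × 1.7 nM = 170 nM.

For this coating, that dose performs nearly as well as micromolar loading. Add the particles gradually to stirred protein for a final streptavidin concentration of 170 nM, wash, and obtain k from N/(CAt) as intended.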